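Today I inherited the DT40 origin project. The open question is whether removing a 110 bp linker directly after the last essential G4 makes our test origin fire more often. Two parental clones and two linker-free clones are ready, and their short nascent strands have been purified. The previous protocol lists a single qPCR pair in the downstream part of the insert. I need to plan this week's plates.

That pair sits 110 bp nearer the G4 without the linker, which could fake an improvement. Long strands still form a peak, and under 200 bp can mean roughly twofold in signal. I will move the deletion's amplicon 110 bp downstream, so that both G4-to-midpoint distances agree within about 20 bp. Each pair gets calibrated on its line's genomic DNA and normalised to a strong endogenous origin. Since evidence for the effect's size is thin, I will also plot both pairs against distance in every clone before claiming any gain.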